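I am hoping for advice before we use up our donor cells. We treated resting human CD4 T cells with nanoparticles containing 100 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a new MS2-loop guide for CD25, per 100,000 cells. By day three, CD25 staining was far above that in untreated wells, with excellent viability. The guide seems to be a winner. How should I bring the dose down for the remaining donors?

Fix the proportions first. MS2-p65-HSF1 (MPH) in excess can induce CD25 with no targeting guide, so your result is inconclusive, however bright and healthy the cells are. Lowering the whole dose would carry the same excess into every well. I would proceed as follows.

1. Use 80 ng of dCas9-VP64, 0.6 ng of MPH and 100 ng of guide as your reference condition, approximately 0.8 : 0.00625 : 1. You currently use about 160 times that much MPH.
2. Encapsulate the RNAs individually and change only MPH, covering 100 ng down to 0.1 ng and zero. The reference ratio rests on limited evidence, and your particles may shift it.
3. Duplicate every condition with a scrambled MS2-loop guide. Add a validated CD25 guide if you can get one.
4. Read on days three and six, since resting cells respond slowly. Expect only a minority to respond specifically.
5. Subtract the scrambled percentage positive from the targeting percentage. Select the lowest MPH dose near the peak difference that leaves scrambled close to untreated.
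6. Co-encapsulate at that ratio and titrate total RNA, retaining the scrambled control. If background returns, cut MPH first and test it alone.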